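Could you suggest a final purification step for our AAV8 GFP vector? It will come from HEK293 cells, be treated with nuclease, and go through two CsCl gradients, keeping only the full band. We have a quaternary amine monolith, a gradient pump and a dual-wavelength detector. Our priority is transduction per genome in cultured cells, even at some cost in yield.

Most people would worry about empty capsids, but your two bandings should remove nearly all of those. My concern is that density will have been the only test of membership. Whenever one property defines a product, relatives that share it get included unnoticed. People studying fungal auxin meet this on chromatography plates, where a different metabolite can sit at the hormone's position and must be distinguished by colour and its response to a precursor.

Your equivalent is a full capsid with the negatively charged VP1-unique region exposed. Its density and genome are normal, so your stock will look more uniform than it is. Such particles appear to transduce less well, though this rests on limited cell culture evidence.

The monolith can remove them, provided you use magnesium. With 10 mM they form a late peak, and without it they mostly stay under the main one. Don't count on 2 mM for AAV8.

Make buffer A with 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose and 0.001% poloxamer 188, adding 1 M NaCl for B. Dilute the feed in A lacking magnesium, equilibrate and wash with complete A, and run linearly to about 250 mM NaCl. Neutralize the main peak promptly, and leave out the late one even if its A260/A280 looks acceptable.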